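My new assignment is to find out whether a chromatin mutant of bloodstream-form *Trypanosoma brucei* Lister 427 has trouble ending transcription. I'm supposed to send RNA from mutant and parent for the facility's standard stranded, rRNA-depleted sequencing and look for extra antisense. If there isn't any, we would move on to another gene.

Everything here hangs on one library preparation. In these parasites, depletion reveals the almost doubled antisense that follows loss of histone variant H4v, but the termination-site peaks from losing DNA base J appear only with poly(A) selection. Should my mutant resemble the second case, I'd drop it wrongly.

Switching preparations would just trade blind spots. I'll request both stranded types from three cultures per strain, normalize windowed antisense counts to mapped reads, and divide mutant by parent within each type. Then I'll search both profiles for peaks and unit-wide rises.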